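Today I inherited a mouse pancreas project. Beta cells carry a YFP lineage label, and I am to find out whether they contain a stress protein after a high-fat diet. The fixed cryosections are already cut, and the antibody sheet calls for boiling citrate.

Ordinarily I would trust the boil to erase YFP and stain in green, but any surviving reporter would make labelled cells look positive. YFP can withstand boiling in zebrafish retina, even where GFP fades. Results vary between labs, and pancreas needs its own test. I will image unstained sections before and after retrieval at my staining exposure, alongside a treated reporter-negative littermate. Unless YFP reaches background, the stress protein goes in far-red, and I will count only signal that disappears when I omit the primary on reporter tissue.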